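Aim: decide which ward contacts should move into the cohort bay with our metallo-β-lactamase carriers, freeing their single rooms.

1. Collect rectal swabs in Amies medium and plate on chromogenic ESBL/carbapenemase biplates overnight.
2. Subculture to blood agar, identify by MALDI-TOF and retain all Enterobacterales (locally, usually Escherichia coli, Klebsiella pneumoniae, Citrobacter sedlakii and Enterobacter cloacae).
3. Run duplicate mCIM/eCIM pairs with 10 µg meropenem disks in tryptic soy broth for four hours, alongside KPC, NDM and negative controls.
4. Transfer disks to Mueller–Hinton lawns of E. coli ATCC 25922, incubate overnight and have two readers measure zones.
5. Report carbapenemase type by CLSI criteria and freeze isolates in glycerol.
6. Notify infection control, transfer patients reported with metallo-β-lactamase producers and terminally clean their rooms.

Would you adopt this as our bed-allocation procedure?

The zones in this test measure how much meropenem survives four hours with the isolate. A metallo-β-lactamase is inferred when EDTA preserves the drug, supposedly by removing the enzyme's zinc. The question is whether an isolate without such an enzyme could produce the same pattern.

Weak disks or a faulty lawn would show in the controls. Porin loss alone does not destroy meropenem, and a strong KPC producer should destroy it with or without EDTA. Stenotrophomonas and Aeromonas have intrinsic metalloenzymes, but MALDI-TOF excludes them. A serine carbapenemase can mask an accompanying NDM, although that error leaves the patient in a single room.

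The harder case is weak hydrolysis by a serine enzyme. All Enterobacterales are retained, including those growing only on the ESBL half of the plate. Citrobacter sedlakii carries the chromosomal class A enzyme Sed-1, and Enterobacter cloacae can overproduce AmpC. Abundant enzyme of either kind may deplete the disk enough to give a positive mCIM. EDTA also disturbs the outer membrane and can restrict growth, so it could reduce that depletion without inhibiting any zinc enzyme. A gain of five millimetres would then be reported as a metallo-β-lactamase. Duplicates and second readers would reproduce the error, and none of the controls represents these organisms.

The frequency of such miscalls is uncertain, but each could place a non-carrier among carriers. If that patient then acquired the organism, later swabs would appear to confirm the original result. Even a correct call cannot distinguish NDM from VIM or IMP, so patients with different enzymes could be mixed.

The procedure should be adopted with one change: before transfer, require PCR or a lateral-flow immunoassay on the isolate to show the same carbapenemase profile as the cohort. Patients with unconfirmed or discordant results should keep their single rooms pending reference testing. False calls are plausible rather than certain with this flora, but the case for confirming before an exposure that cannot be undone is strong.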